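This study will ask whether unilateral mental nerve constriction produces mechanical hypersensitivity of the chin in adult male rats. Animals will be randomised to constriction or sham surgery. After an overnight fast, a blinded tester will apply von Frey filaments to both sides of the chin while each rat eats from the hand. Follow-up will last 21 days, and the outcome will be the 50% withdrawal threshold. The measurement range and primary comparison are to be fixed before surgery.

**Primary comparison.** Each side will be judged against its own baseline and the matching side in shams. The difference between sides will not serve as the endpoint. In hand-fed male Sprague–Dawley rats, constriction leaves the injured side's threshold stable while the uninjured side's rises to about twice that level by three weeks, so that difference mimics hypersensitivity.

**Measurement.** Because chin thresholds in such rats lie near or above the 15 g limit of paw series, we will use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments. Up-down testing will start at 8 g, with thresholds calculated from six stimuli around threshold and non-responders assigned 40 g. The series will be extended if readings accumulate there.

**Analysis.** Three preoperative sessions will be averaged for each side, and testing will be repeated every three days. We will plot raw thresholds by side and compare changes from baseline between groups, accounting for repeated measures.

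**Decision.** A rise confined to the uninjured side will be reported as such, without inferring normal sensation on the injured side. We will claim hypersensitivity only if the injured side falls relative to both its baseline and shams.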